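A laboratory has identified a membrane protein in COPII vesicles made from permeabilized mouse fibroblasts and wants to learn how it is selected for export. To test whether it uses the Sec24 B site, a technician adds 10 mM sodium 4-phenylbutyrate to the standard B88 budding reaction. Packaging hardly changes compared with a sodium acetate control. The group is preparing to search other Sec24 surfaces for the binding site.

Question 1. Has the B site been excluded?

No. Acetate in the buffer and control can bind the site's carboxylate-recognizing arginines, masking a weak drug's effect.

Question 2. How should the test be repeated?

Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Put the final membrane wash, resuspension and coat stocks in chloride too, and make NaCl the salt control.

Question 3. Is acetate certainly responsible?

No, its effect on budding has not been quantified. Compare acetate with chloride at equal ionic strength, each with and without drug.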